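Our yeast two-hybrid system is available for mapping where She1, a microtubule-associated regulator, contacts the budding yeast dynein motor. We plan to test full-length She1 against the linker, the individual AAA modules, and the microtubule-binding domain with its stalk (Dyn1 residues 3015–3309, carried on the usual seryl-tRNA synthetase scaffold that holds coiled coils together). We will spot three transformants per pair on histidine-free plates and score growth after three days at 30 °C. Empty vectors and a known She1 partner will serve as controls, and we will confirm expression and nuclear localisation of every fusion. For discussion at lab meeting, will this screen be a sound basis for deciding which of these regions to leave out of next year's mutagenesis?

Leaving a region out of the mutagenesis means trusting a negative result, so what matters is whether a real contact could fail to give growth. Absent protein, failed nuclear import and inactive She1 are covered by the expression checks, localisation and known partner. Empty vectors will expose self-activation, and three transformants are adequate for a qualitative score. I see little trouble there.

The shape of the stalk construct is less reassuring. Dynein's two stalk helices slide between registers during the ATPase cycle, switching the microtubule-binding domain between high and low affinity conformations. Fusing them to seryl-tRNA synthetase holds them in one register, set by the junctions. The scaffold therefore presents essentially one state of a domain that normally has several, and I cannot safely tell which from the residue range alone.

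Would She1 care? It sits on microtubules, where the binding domain is the nearest part of dynein, so this is a particularly plausible contact. A regulator meeting a motor attached to its track could well prefer the strongly bound shape. If the fusion holds the other one, it could be abundant, folded and nuclear, yet give no growth. Every control would pass, and the best candidate would be dropped.

The isolated AAA modules have a related weakness. They normally pack against their neighbours, with nucleotide sites at the interfaces, and the linker docks across the ring. A single module may misfold or carry only half of a binding surface, and detecting its expression would reveal neither problem. More transformants would simply repeat the same negative.

My view for lab meeting is that the screen can nominate regions but is not a sound basis for excluding them. I am confident of that limitation, though unsure which state She1 prefers. Run it with matched stalk fusions locked in the high and low affinity registers, and keep negative regions on the list unless a binding test with the intact motor, in different nucleotide states, locates the contact elsewhere.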